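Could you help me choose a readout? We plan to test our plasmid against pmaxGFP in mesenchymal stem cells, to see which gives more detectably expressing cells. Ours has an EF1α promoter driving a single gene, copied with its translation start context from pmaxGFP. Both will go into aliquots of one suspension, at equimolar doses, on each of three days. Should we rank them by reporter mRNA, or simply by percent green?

Variation between cultures is the usual worry, but splitting one suspension each day takes care of that.

What catches my eye is that you'd be ranking on a score with more than one input. Such a score flatters whichever group has more of an irrelevant contributor. In fly gut stem cells, for instance, larger cells have more convoluted outlines, so mere enlargement can pass for a shape defect. With vectors, the intruder is the reporter protein: substituting even the closely related TurboGFP for pmaxGFP's own lowers brightness and percent positive, making the kit backbone look better than it is.

That requires the reporters to differ, however, and yours are identical in coding sequence, start context and position. Any brightness gap therefore belongs to the vectors you want to compare. Use percent green, gated on cells given a nonfluorescent plasmid, and rank by the within-day ratios.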